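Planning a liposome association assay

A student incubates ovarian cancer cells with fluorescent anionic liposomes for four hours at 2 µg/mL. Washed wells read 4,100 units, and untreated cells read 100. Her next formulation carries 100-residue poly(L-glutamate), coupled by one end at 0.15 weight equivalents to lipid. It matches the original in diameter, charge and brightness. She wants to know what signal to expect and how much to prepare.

Bare liposomes bind cells on their own, and a coating can remove that contribution to the signal. Their reading is therefore no guaranteed minimum, however well the particles match. Densely end-grafted poly(L-glutamate) cuts association roughly tenfold, probably by forming a hydrated brush. Adsorbed onto a poly(L-arginine) underlayer, it instead raises association roughly tenfold.

Predict the reading as A + r(S − A), where A is autofluorescence, S is the bare reading and r is relative association. With r = 0.1, the student should expect about 500 units. She should prepare enough for 20 µg/mL, plus a pilot.

In that pilot, she should run bare liposomes at 2 µg/mL beside grafted ones at 2, 6, 20 and 40 µg/mL. She can then interpolate the working dose, checking viability and wash background.

This check matters because the tenfold estimates come from a single ovarian line, and recovery by extra dosing is an extrapolation. Each polymer needs its own comparison: lipid-anchored hyaluronan, for example, can increase uptake in liver cancer cells rich in CD44.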